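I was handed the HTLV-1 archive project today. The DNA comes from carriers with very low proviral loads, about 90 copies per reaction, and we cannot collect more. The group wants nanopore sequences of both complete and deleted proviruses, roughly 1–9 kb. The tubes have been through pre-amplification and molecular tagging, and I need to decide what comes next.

My instinct is to separate sizes before the small products win. But that fear rests on guessed gains raised to the fortieth power, ignoring what cleanup and fresh reagents may do. With purified rounds, long products should persist.

I will therefore run ten long-range cycles four times, with ten-minute extensions at 65°C. At each break I will use 1.0× beads, elute in 30 µl, and carry 10 µl into new mix. I will fractionate only if the upper bands are missing. Seeing them will confirm the size range, though their abundance could still be biased.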